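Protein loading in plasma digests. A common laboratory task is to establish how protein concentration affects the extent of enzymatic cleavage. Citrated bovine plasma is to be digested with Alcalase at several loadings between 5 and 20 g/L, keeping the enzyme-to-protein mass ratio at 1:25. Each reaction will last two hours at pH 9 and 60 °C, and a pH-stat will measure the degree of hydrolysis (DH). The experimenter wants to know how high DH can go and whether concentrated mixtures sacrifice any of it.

The decisive step is dialysis of the stock. Under these conditions, dialysed plasma reaches a DH just short of 20% at every loading. Untreated plasma falls below this by around one third at the dilute end and one half at the concentrated end.

A simple dilution series thus invites two errors. Its downward slope suggests substrate inhibition, although the slope vanishes after dialysis. Its similar values at 5 and 10 g/L suggest a maximum, although dialysed plasma goes well past them.

The mechanism is unsettled. Small solutes such as salts could suppress hydrolysis, or dialysis could alter the proteins, including plasma's natural protease inhibitors. Rapid desalting therefore cannot be assumed to give the same benefit.

The procedure is as follows.

1. Enclose the plasma in a cellulose membrane of 14 kDa cutoff and immerse it in distilled water.
2. Renew the water until conductivity stays below 1 µS/cm.
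3. Determine the protein concentration afresh.
4. Prepare each loading from this value, adding 1 g of enzyme per 25 g of protein.
5. Digest for two hours at the stated pH and temperature, recording base consumption.
6. Calculate DH (%) = 100 × B × N / (α × M × h). Here B is base volume in mL, N its normality, α the fractional dissociation of the released amino groups, M the protein mass in grams, and h the peptide bond content in mmol/g.

Equal DH does not imply identical products, since dilute digests remain richer in small peptides. With another plasma, protease or dose, compare dialysed and untreated halves of a batch before adopting the treatment.

Dilution alone is appropriate when the real process will use untreated plasma, when about 10% DH at 5–10 g/L is enough, or when the stock has already been thoroughly dialysed against water. Whenever more cleavage is wanted from an untreated stock, dialyse first, however dilute the reaction will be.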